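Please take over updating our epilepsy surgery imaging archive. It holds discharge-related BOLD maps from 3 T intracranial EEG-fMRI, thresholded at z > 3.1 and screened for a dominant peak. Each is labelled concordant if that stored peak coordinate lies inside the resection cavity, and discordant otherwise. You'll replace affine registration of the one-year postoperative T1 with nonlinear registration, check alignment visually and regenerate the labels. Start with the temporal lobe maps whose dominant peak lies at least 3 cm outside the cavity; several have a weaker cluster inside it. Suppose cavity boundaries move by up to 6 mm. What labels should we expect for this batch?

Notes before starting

The label depends on one thing, whether the stored peak coordinate falls inside the cavity. For this batch the peak starts at least 30 mm outside. If the boundary moves the full 6 mm straight towards it, I still have 24 mm of clearance. To get a different label, something other than that boundary shift would have to change between the old and new versions.

Could the peak itself move? I am replacing the registration of the postoperative T1, with no refitting of the BOLD model and no change to the z threshold. Signal loss around intracranial electrodes and distortion near the temporal bone at 3 T may have influenced where the maximum originally appeared. Those effects are already built into the stored coordinate, however, and are identical under both registrations.

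The weaker clusters inside the cavity are tempting, because some may mark tissue that really generated the discharges. A shifted outline could include more or less of them. But the archive does not label by cluster overlap, and warping an anatomical image cannot promote a secondary cluster to dominant. The maps were also screened for a dominant peak. Counting those clusters now would mean changing the definition of concordance, which is outside this update.

That leaves the anatomy a year after surgery. Temporal cavities collapse, the adjacent ventricle can enlarge, and nonlinear algorithms can pull surviving tissue into the gap. This could matter for peaks within a few millimetres of the margin. Here, though, the supposed 6 mm already describes the resulting movement. A failure big enough to reach these peaks would need five times that displacement, and the planned visual check should make it obvious.

I expect every map in this batch to remain discordant, including those with a weaker cluster inside the cavity. Within the stated movement, that follows from the geometry, so I am as sure as I can be. I will run the registration, inspect the alignment and regenerate the labels as requested.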